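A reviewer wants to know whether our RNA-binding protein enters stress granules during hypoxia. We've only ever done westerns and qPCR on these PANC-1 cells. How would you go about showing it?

I'd use immunofluorescence to show the endogenous protein concentrating in granules marked by G3BP1. You need coverslips, antibodies and a few confocal sessions.

1. Grow PANC-1 on coverslips to about 70% confluence. Establish the staining with 0.5 mM sodium arsenite for 45 minutes, your positive control.
2. Pilot your manuscript's hypoxia conditions at roughly 2, 6 and 24 hours alongside air controls. Sodium pyruvate, present in many DMEM formulations, can suppress granules in acute hypoxia, though PANC-1 may differ. If your medium contains it, also switch some coverslips to pyruvate-free medium an hour beforehand. If granules are still scarce, try 0.1–0.5% oxygen or low glucose, reporting any change and matching the controls.
3. Fix immediately in 4% PFA for 15 minutes. Have it ready before opening the chamber, because granules can dissolve on reoxygenation.
4. Permeabilise in 0.2% Triton X-100 for 10 minutes, block in 3% BSA, and incubate overnight at 4°C with primaries from different species. Add fluorescent secondaries (about 1:500, one hour) and DAPI.
5. Include single-stain controls and a knockdown, since antibodies that work on westerns can stain nonspecifically.
6. Score at least 100 cells per condition in three experiments, reporting the granule-positive fraction and your protein's granule-to-cytoplasm intensity ratio.

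Confirm that the foci are stress granules with a second marker, such as eIF3b, and their loss after cycloheximide (50 µg/ml for the final hour).

If your antibody fails, use a tagged version at low expression, as overexpression can itself create granules.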